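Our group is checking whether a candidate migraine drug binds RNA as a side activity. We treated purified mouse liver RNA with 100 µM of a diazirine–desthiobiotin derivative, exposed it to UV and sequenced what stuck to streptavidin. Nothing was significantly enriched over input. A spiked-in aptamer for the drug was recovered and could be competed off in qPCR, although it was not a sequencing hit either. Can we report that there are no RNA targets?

Best answer: That report could wrongly clear a drug that binds RNA, because your sequencing missed even the aptamer. Built-in desthiobiotin or its linker can apparently get crosslinked to transcripts indiscriminately, masking true binders while competition still works.

Repeat with a minimal alkyne on the diazirine derivative. After UV, install desthiobiotin azide by click chemistry, tolerating the loss of perhaps half your sample. Call hits relative to a matched probe with no drug portion. The evidence is bacterial and limited, so require the aptamer to emerge before trusting a negative liver result.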